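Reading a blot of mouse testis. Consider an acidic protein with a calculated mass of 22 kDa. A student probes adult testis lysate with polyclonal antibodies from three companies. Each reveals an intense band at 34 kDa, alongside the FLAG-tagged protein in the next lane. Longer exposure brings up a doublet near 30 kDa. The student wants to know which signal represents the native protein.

The intense band is persuasive, but its supporting clues can fail together. Companies often immunize with overlapping fragments, so their antibodies may bind the same abundant, unrelated protein. Meanwhile, FLAG can slow the standard more than its mass suggests. The doublet therefore deserves equal consideration.

The decisive experiment compares equal loads of wild-type and knockout testis, taken at an age when the mRNA is plentiful. Confirm that the knockout lacks full-length transcript. Probe with all three antibodies and another directed at a different region, judging each band separately. For position, compare cells transfected with empty vector, tagged protein and untagged protein, and rely on the last.

Accept the signal that is lost in the knockout, is recognized through unrelated regions and migrates with the untagged protein. A band that persists is probably nonspecific. Should the doublet qualify, mass spectrometry of each purified band can test for phosphorylation.

This reasoning rests on limited evidence from acidic, disordered protein, so lower bands must pass the same tests. Until then, the student should report sizes only.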